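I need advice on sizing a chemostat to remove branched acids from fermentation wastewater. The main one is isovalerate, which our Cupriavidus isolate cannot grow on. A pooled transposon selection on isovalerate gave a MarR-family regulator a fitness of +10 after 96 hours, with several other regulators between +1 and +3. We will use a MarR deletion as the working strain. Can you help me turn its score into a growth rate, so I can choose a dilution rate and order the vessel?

Hold the order until you have settled the strain. A score of +10 means roughly thousandfold enrichment over typical mutants, which here were not growing. Slow growth over four days can produce that, and the score cannot separate lag from rate. Your proposed strain might wash out. Useful growth may also require losing one of the modestly enriched regulators, a combination that single insertions never test.

First, repeat the selection with related acids, such as isobutyrate, 2-methylbutyrate and valerate, and a succinate control. Cover both good and poor substrates for the parent.

Second, shortlist every regulator exceeding fitness 1 and a t-score of 4 on isovalerate, however distant from MarR. Give priority to those strongly enriched on a related acid but not on succinate.

Third, read their gene neighborhoods and look up what their homologs control. A positive regulator next to catabolic genes that are negative in that same condition is probably their repressor. Choose a partner whose targets would complete what MarR's targets begin. Trace the pathway on acids the parent can use, because a takeover can flatten enzyme scores on isovalerate.

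Fourth, and most important, make three in-frame deletion strains together: MarR, the partner and the double. Do not require either single to grow first. Opening half a pathway may achieve nothing visible. Other hits can wait until they have supporting evidence.

Fifth, run replicated curves with the parent on each acid alone, comparing lag, rate and final density and checking for trade-offs. Then measure removal of each acid from the wastewater. You need both tests, because one component may induce the enzymes for another.

Finally, set the dilution rate D safely below the chosen strain's measured maximum growth rate, and calculate working volume as flow divided by D.

Such pairs are not known to help generally, and no deletion replaces an absent enzyme. If a single equals the double, size the vessel around the single.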